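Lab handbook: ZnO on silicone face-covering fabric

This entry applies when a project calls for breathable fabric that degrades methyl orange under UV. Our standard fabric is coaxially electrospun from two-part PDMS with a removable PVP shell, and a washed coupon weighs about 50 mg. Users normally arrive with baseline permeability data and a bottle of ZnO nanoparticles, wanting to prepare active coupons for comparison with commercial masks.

Most newcomers would blend the powder into the PVP solution. Avoid this, because flawless fresh fibers can become a nearly airtight skin after curing and washing, even when only about 1 wt% ZnO survives.

1. Spin particle-free coupons onto mesh at 100 °C. Include several controls, since baseline permeability varies.
2. Keep them at 100 °C for 24 hours, so the silicone sets before meeting any ZnO.
3. Rinse three times in ethanol to uncover the silicone.
4. Submerge each supported coupon in isopropanol with 0.1–0.35 mg/mL ZnO, providing 4–14% of its mass, as large excesses aggregate. Volume is ZnO mass divided by concentration, so 6 mg at 0.3 mg/mL takes 20 mL.
5. Anchor the particles with two hours of 365 nm light at 5 mW/cm², then rinse and dry.
6. Check fusion and airflow first, because films also degrade dye. Masks pass roughly 80–180 L/(m²·s) at 100 Pa.
7. Adopt the smallest adequately active loading, using irradiated plain coupons to account for bleaching by light alone.
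8. Test particle capture separately, since alcohol drains electrostatic charge.

For other oxides, the risk is unconfirmed, so inspect a washed pilot coupon.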